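Swapping base pairs across an intrinsic terminator's stem can impair termination even when the design preserves complementarity and GC content. This happens in the Bacillus subtilis yxjA purine riboswitch, assayed with a fluorescent reporter in E. coli. Two swaps in the segment shared with the antiterminator lock the switch off, as intended. Four or more from the loop end, or the whole seven-pair segment, leave it stuck on. The defect persists without the aptamer, so pairing with the aptamer does not explain it. The swaps most likely impair the terminator itself, although how is not established. If you test an antiterminator by swapping the whole segment at once, you can get the opposite of your prediction and wrongly reject the model.

1. Identify the terminator pairs whose 5′ bases also pair in the proposed antiterminator.

2. Build mutants with one, two and three cumulative swaps, working separately from each end of that segment. This design is workable, though not shown to be better than others. In yxjA, switching survives one swap, and two suffice from either end.

3. Measure each mutant beside the unswapped switch, with and without ligand. Look for the smallest change that keeps expression low in both conditions, and extend the series only if switching persists.

4. Check any mutant that stays bright. Delete the aptamer, including the antiterminator's upstream strand, identically from the mutant and unswapped reporters. Measure both beside blank and no-terminator controls, confirming that the unswapped one is dim. If the mutant is brighter beyond replicate scatter, its terminator leaks, so use fewer swaps or start from the other end. If they are equally dim, look for unintended pairing with the deleted sequence and redesign. This check locates the defect but does not reveal its mechanism.

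5. If the terminator fails before any mutant locks off, first try mutating the antiterminator's upstream strand instead. This fallback is unproven, and such changes can also alter aptamer pairing, which confounds the result.

These thresholds apply to one terminator in a plasmid reporter and are not established for other terminators or the native host. Number alone does not predict damage, since termination survives up to six swaps from the end farther from the loop.

The ordinary swap design is fine when that exact mutant terminator is already known to work in the same full riboswitch and host. Mutations confined to the aptamer need no separate terminator controls. If a small swap locks your switch off, take that as support for the antiterminator model and stop adding swaps. If a mutant is stuck on, test its terminator alone before rejecting the model.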